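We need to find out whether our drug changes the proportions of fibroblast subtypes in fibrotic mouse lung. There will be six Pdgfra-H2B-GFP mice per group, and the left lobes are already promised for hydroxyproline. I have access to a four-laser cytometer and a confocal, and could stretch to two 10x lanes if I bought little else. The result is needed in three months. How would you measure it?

I would use flow cytometry on every mouse, with confocal validation. Proportions need animal-level replication, which two pooled 10x lanes would lose without multiplexing.

- Tie off the left lung for hydroxyproline, inflate and fix one consistent right lobe, and digest the rest with collagenase, dispase and DNase for 30 to 45 minutes at 37°C.
- Gate live, GFP-positive singlets, excluding CD45, CD31 and EpCAM. Include GFP-dim cells, and remember that H2B-GFP persists after Pdgfra expression falls.
- Start with Sca-1 and CD34 for adventitial fibroblasts, and test CD9 for enriching activated cells within the Sca-1-negative fraction. Markers shift with injury, so pilot on spare fibrotic lung and check that epitopes survive digestion.
- Add counting beads to distinguish expansion of one subtype from loss of another, and process both groups each day.
- On sections, use RNAscope for Pi16, Npnt and Cthrc1 to score adventitial, alveolar and fibrotic cells among GFP-positive nuclei. Sample systematically and blind, since this checks for poor release from scars.

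Analyse one value per mouse, with the main comparison chosen beforehand. If the pilot cannot resolve your subtypes, switch to 10x with six hashtagged mice per lane, three from each group. Decide within the first month to leave time for sequencing.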